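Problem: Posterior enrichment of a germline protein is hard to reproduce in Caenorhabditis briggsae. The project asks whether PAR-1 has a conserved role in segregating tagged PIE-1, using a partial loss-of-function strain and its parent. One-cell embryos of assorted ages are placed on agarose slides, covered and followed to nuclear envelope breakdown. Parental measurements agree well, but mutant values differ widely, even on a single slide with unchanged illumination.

Possible cause: Some embryos were compressed before they had established polarity. A weakened system may be disturbed by pressure that the parent tolerates, so matched slides do not remove the artifact. Measuring at a common stage does not remove it either, because the relevant age is the age at covering.

Remedy: Allow polarity to develop inside the mother. Mount promptly after dissection and stage straight away by transmitted light. Retain zygotes of either strain only if maternal pronuclear migration is under way or finished and the envelopes are intact. Exclude those with two pronuclei that have yet to move, along with anything younger or uncertain. Prepare new slides as needed, since maturing on the pad defeats the purpose. At envelope breakdown, measure posterior enrichment as (P − B)/(A − B), where P and A are posterior and anterior window means and B is untagged background.

Verification: This is an extrapolation from one C. elegans par-1 mutant. Test it by deliberately mounting early and late groups and comparing their averages and scatter at breakdown. To film establishment itself, try spacers thicker than the embryo and validate against the late group.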